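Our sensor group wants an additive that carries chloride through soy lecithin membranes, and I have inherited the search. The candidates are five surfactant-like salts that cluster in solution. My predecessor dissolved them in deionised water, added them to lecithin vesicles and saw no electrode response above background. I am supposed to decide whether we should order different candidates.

I won't order anything yet. Amphiphiles that cluster can look inert from water yet transport from DMSO, so I am switching our default to 5 mM stocks in neat DMSO. All five get another run, added directly at 10 mol% of lipid and then in larger volumes, with matching solvent blanks.

Lecithin may behave differently, since the evidence is patchy and aqueous delivery sometimes succeeds for unexplained reasons. I'll check water and 95:5 water/ethanol beside DMSO, using one dose and one batch, and record each stock's solvent and strength.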